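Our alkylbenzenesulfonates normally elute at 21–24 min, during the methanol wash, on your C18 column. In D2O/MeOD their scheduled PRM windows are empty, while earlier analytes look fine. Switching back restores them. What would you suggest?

Most likely they now elute before the scheduled windows. In D2O/MeOD, surfactants with a polar head and long apolar tail that normally elute in the methanol wash can come out up to about 10 minutes earlier, as sharper peaks near the gradient's end. The cause is uncertain, but a steep gradient probably masks solvent differences that an isocratic hold exposes.

Search any full-scan data you have, starting with the three minutes after the gradient ends. Then run one standard in full scan plus unscheduled PRM, acquiring from two minutes before the gradient ends through re-equilibration. Check that the divert valve isn't sending that stretch to waste.

Also check the precursor list. Simple alkylbenzenesulfonates lose their only exchangeable hydrogen on ionization, so [M-H]- stays at the same mass in D2O/MeOD. For the C10 to C13 homologues, use m/z 297.153, 311.169, 325.184 and 339.200, with 183.012 as the confirming fragment. If you added a deuterium, that alone explains the empty windows.

If the test shows peaks at new times, recenter the windows and allow at least 2 minutes either side. If they appear at the old times, correct the target masses. If they are still missing, confirm that the deuterated eluents contain the same additive as usual, since losing an ammonium buffer can greatly change sulfonate retention and peak shape. Then inject without the column: a good signal points to retention, while a poor one points to ionization, so retune the source in MeOD.

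Should they be stuck on the column, extend the hold by 10 minutes or wash with about 90% acetonitrile in buffered D2O, which adds almost no exchangeable hydrogen.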